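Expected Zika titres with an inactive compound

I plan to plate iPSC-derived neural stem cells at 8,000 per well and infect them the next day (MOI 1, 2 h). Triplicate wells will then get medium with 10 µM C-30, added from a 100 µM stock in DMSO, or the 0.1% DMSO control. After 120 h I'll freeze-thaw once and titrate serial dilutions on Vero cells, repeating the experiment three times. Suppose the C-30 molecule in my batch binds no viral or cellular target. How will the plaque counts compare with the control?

Start with the dilution. Getting 10 µM from a 100 µM stock takes a tenfold dilution, so your treated wells will contain 10% DMSO, a hundred times as much as the control. Neural stem cells generally tolerate 0.1%, but often suffer at around 1%. Five days at 10% should kill most or all of them, with damage starting within hours.

Because treatment follows infection, the virus will enter equally in both groups, but the treated cells will have little chance to produce progeny. Leftover inoculum won't close that gap, since it loses infectivity over five days at 37°C while the control virus multiplies. DMSO carried onto the Vero cells matters much less, because serial dilution quickly makes it harmless.

Your C-30 wells should therefore give far fewer plaques than the control, probably by several logs as a rough estimate, and possibly none. An inactive molecule would look like a strong, reproducible antiviral. Make a 10 mM stock and dilute it 1:1,000 so that both groups receive 0.1% DMSO, and check viability in parallel uninfected wells. If your 100 µM solution is actually an intermediate made in medium from a 10 mM stock, the solvent already matches. With matched solvent, the plaque counts should be about the same.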